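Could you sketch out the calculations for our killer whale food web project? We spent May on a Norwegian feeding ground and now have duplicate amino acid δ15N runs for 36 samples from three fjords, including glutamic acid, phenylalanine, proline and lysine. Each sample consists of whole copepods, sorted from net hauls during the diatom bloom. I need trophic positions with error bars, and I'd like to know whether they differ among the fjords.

The standard equation runs into trouble in tissue from the whales themselves, where the gap between glutamic acid and phenylalanine grows less than assumed and trophic position (TP) can come out two levels low. For whale skin, I would try proline and test it against known diets, since its record across labs is mixed. Your samples are copepods in an algae-based food web, which is just what the standard equation suits. Go ahead with it.

1. Inspect the chromatograms and standards. Remove values from overlapping peaks, and from peaks small enough that the duplicates start to disagree. Average the remaining duplicates.

2. For each sample, calculate **TP = 1 + (Glu − Phe − 3.4)/7.6**. Here 3.4‰ is the offset between the two amino acids in algae, and 7.6‰ is how much their gap grows per trophic step.

3. Propagate the analytical errors of Glu and Phe together with the published uncertainties of both constants. Show the spread among samples separately, because error in the constants is largely common to all of them.

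4. Check the answers against the animals' biology. Copepods grazing a bloom should sit near 2, or somewhat higher if they also take animal prey. For a value far from that, revisit the peak integration and the sorting records.

5. Compare fjords using independent hauls as your replicates. Match species and life stages where possible, so that a change in catch composition isn't mistaken for a change in feeding.

6. Plot phenylalanine by fjord to see whether the nitrogen baseline varies. The equation already allows for this within each sample, so no further baseline correction is needed.

7. Report each fjord's mean and confidence interval, along with the constants and your peak cutoff. A result close to 2 can be read in the ordinary way, as a mainly herbivorous diet.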